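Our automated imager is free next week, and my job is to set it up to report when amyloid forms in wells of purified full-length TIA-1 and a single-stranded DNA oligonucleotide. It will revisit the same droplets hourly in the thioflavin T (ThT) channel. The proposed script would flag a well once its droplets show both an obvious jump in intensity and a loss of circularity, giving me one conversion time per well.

What would trigger that flag? This mixture produces fibrils while its droplets hold their shape and, to the eye, their brightness. The script could therefore call an amyloid-containing well negative at every visit. Software might pick up a modest brightening that eyes miss, but I can't build the timing on that without checking it against an independent measure. Neither image criterion can be a requirement.

So I'll book a fluorescence plate reader and follow total ThT signal from mixing onward. I need wells holding only oligonucleotide and dye in buffer. Ideally I'll also run TIA-1 lacking residues 336–360, which condenses but makes no detectable fibrils.

Where a trace rises well clear of those controls and flattens, my script will find when it got halfway up. I'll report that across independent preparations. Fresh and aged aliquots will go for negative-stain electron microscopy, and if the grids contradict the traces, I'll use a further assay before calling it.

The imager can document appearance at fixed, non-saturating settings. My times will come from the reader, with fibrils confirmed on the grids.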